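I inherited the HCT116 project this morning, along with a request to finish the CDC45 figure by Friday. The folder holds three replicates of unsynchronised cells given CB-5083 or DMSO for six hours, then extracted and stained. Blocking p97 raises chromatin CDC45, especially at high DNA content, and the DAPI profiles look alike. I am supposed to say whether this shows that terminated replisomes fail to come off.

Six hours without p97 activity is what catches my eye. That may stall every phase together, preserving the DAPI profile while unfinished forks keep their CDC45. I need to see whether our cells actually travel.

I'll give 10 µM EdU for 25 minutes, wash, and only then add drug or DMSO, harvesting at zero, three, six and roughly eight hours. Gating on undivided labelled cells, I'll track (mean DAPI − G1 peak)/(G2 peak − G1 peak). If DMSO moves from about 0.5 towards 1 while treated cells trail, I can't attribute all that CDC45 to failed unloading.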